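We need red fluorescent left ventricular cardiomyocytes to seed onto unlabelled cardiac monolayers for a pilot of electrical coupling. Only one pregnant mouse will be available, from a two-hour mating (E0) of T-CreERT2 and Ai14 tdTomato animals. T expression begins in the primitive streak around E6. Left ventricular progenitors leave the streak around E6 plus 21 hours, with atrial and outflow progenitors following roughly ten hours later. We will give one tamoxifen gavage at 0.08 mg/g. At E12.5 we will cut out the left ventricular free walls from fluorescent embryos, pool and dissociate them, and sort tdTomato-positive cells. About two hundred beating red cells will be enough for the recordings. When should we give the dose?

Work backwards from when the cells can be labelled. Left ventricular progenitors make CreERT2 while they express T, at most from around E6 until they leave the streak 21 hours later. Leftover protein may extend that window by a few hours. Once recombination occurs, the label is permanent, and tdTomato has days to accumulate.

A gavage does not act instantly. Tamoxifen must be absorbed and converted to active metabolites, so I would expect recombination to begin within several hours, strengthen over roughly six to twelve, and continue for a day or so. Dosing at E6 plus 21 hours would put the strongest exposure after your cells have left, favouring atrial and outflow progenitors. Dosing well before E6 would spend much of it before Cre is present.

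Does it matter that lingering drug will label those later populations too? It matters very little, because your dissection supplies the regional specificity. Lowering or advancing the dose to spare the atria would sacrifice yield from your only litter. The two-hour mating limits timing uncertainty, and although littermates can still differ by several hours, a day of exposure should cover that spread.

Now consider the numbers. If both parents are heterozygous, a litter of eight gives about two embryos with both alleles, or four if the reporter parent is homozygous. Each free wall should contain on the order of ten thousand myocytes. With two walls, ten percent labelling and a quarter surviving dissociation and sorting, you would have about five hundred. Some additional red cells will be nonmuscle cells, but beating distinguishes the ones you need. Early tamoxifen can compromise pregnancy, although this single moderate dose and collection at E12.5 make that an acceptable risk.

Give the gavage at about E6 plus 8 hours, counted from the mating, so that exposure is strong during the progenitors' last several hours in the streak. I am fairly confident of that timing, and moderately confident that one litter will supply your two hundred beating cells.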